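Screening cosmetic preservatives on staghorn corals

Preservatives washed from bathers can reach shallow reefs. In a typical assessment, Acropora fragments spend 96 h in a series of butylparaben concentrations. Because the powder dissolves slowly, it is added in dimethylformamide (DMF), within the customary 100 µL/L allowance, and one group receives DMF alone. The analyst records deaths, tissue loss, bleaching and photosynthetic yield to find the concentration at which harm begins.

These measurements cannot clear the carrier. In Montipora digitata, they can remain normal at fifteen times the allowance, although doses within it can provoke ejection of the digestive mesenterial filaments. Acropora needs its own check.

Prefer a solvent-free stock. Stir excess powder with seawater in glass for 48 h at test temperature, allow an hour's settling, and dilute the central 80%, verifying concentrations analytically. Where DMF is essential, target at most 6 µL/L and score ejection microscopically. More ejection in carrier controls than in plain seawater marks the test as potentially confounded.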